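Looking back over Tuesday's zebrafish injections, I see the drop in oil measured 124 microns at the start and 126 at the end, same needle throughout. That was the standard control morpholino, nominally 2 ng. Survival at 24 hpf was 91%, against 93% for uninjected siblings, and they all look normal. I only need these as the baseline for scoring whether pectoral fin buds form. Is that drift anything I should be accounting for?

No, that drift is too small to matter. A 124 micron drop is 1.00 nL and a 126 micron drop is 1.05 nL, so if you started at 2 ng, you finished at about 2.1 ng. A difference of 2 microns is also within the usual reading error of an eyepiece graticule, so the volume may not have changed at all.

With normal morphology and essentially the same survival as their siblings, these embryos make a good baseline. Record the dose as 2 ng, note both diameters and treat them as one group.

When you score the fins:

- Check at about 30 to 36 hpf, when the buds should be visible, and confirm at 48 hpf or later. If they are already older, the fins will be easier to see.
- Match the groups by stage, using features such as pigmentation and head angle, so that a late bud in an experimental morphant isn't scored as absent.
- Dechorionate any unhatched embryos and look from the dorsal side, recording left and right separately.

Ideally, the experimental morphants should be siblings given the same dose, so include some controls again if you inject those on another day.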